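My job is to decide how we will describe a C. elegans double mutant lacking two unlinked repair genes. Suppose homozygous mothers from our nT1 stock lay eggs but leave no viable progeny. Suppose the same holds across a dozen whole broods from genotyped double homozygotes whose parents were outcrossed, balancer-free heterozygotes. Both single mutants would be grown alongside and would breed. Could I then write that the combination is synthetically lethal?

What would make me hesitate is a zero in which every mother traced back to one balanced stock. That reading fails for mus-81; him-6 and slx-1; him-6, which leave no viable progeny out of nT1 stocks but can be propagated out of hT2 stocks. Perhaps nT1 itself does the extra harm, or perhaps the backgrounds differ in some way that matters. Either way, counting more eggs from the same source would tell me nothing about it.

Here, though, the second set of mothers comes from outcrossed heterozygotes with no balancer. The zero would already hold without the original stock or nT1, so there is nothing to rebuild. I just need to score and record it properly.

First, I'll single L4 offspring of the balancer-free heterozygotes. About one in sixteen should be doubly homozygous, so I'll need around two hundred to find a dozen. I'll set up homozygotes from the balanced stock, both single mutants and wild type at the same temperature.

Second, I'll transfer the mothers daily until laying ends, so that each count covers a whole brood.

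Third, I'll genotype each candidate mother at both loci once she has finished, and include only confirmed double homozygotes in that group.

Fourth, I'll count eggs, check for hatching a day or two later, and keep the plates to see whether any larva appears, grows and breeds.

Fifth, I'll tabulate broods, eggs and survivors separately for the two sources, giving the alleles, the balancer and the outcrossing history. I'll state that the phenotype is the death of the progeny of homozygous mothers, since those mothers themselves reach adulthood.

If both sources give zero while the single mutants breed, as supposed, I'll report complete synthetic lethality and keep the balanced stock for maintaining the mutations.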